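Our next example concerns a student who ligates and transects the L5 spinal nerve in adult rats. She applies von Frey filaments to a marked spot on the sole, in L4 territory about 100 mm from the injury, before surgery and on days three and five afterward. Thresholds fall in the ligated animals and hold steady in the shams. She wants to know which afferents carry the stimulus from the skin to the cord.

Most of you would start by crediting the spared afferents, chiefly those of L4, and here you would be right.

When would that answer be unsafe? A tied and cut L5 can send a thin, translucent branch around the suture and back into the sciatic nerve. That route can conduct by two weeks and reach the paw by three to four. At those later times, you would have to test it or cut it again before crediting spared fibers alone.

Now look at her dates. Even at a generous 4 mm/day, five days allows only 20 mm of growth, and her test site is five times that far away. No regenerating L5 axon could be under her filament.

She therefore needs no tracer and no second operation. She compares the change from baseline between ligated and sham rats and reports that spared afferents carry the stimulus. Spontaneous firing in injured L5 neurons may still influence how strongly the cord responds, but the touch itself arrives through fibers that were never cut.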